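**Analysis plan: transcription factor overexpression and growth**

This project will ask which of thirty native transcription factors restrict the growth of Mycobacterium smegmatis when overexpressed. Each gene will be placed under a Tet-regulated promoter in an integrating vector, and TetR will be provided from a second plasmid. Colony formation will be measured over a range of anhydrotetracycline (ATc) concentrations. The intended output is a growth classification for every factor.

The conventional analysis labels any factor without an ATc response as non-inhibitory, which assumes that induction exposes every inhibitor. That assumption fails for vapC genes on episomal pSE100, where Rv3320c escapes detection yet sharply reduces transformation of TetR-free cells. It remains unproven whether integrated transcription factor constructs behave similarly, so we will start with two endpoints and tabulate their disagreements.

**Transformation endpoint.** All thirty constructs, whatever their ATc response, will be introduced into cells lacking TetR. Equal amounts of empty integrating vector will be run alongside. Relative yield will be the construct's colonies per microgram over the vector's. We will set the cutoff using inhibitory and tolerated control inserts in this backbone.

**Induction endpoint.** The same DNA will be transformed into TetR cells without ATc, and poorly performing preparations will be replaced. The resulting colonies will be tested by dilution spotting with and without inducer.

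**Classification.** Meeting either endpoint will make a factor inhibitory, with the endpoint stated. Only factors meeting neither will be reported as negative at the expression achieved.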